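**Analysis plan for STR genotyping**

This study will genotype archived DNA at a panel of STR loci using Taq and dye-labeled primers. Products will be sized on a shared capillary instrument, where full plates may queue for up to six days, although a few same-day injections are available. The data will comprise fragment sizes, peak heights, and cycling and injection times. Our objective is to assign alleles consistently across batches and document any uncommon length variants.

The natural first choice would be to refrigerate queued plates and call the tallest peak against the ladder. However, refrigeration does not stop Taq, which can extend the normal A-tailed allele (N) by another untemplated base (N+1). Susceptible products may be about a fifth converted during our queue, and wholly converted within days at room temperature. We will therefore proceed as follows.

**Handling.** Reference aliquots from each batch will be injected immediately. As the principal safeguard, all remaining product will receive EDTA to about 3 mM directly after cycling. This must sequester the magnesium, for which 1 mM is inadequate. Prompt freezing at −20°C or three volumes of formamide are acceptable substitutes.

**Reaction conditions.** Enzyme amount and final extension will be set no higher than needed to eliminate untailed N−1 product, because both also drive the second addition. We will record the 5′ base of each unlabeled primer, treating G ≥ A > C > T as a partial guide to risk. Where affected loci use adenylation-promoting tails, untailed primers will be evaluated.

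**Validation.** Evidence for the effect is limited, and its extent depends on primers and master mix. Untreated and stabilized control aliquots will therefore be sized fresh and after one, three and six days. For each locus, conversion will be calculated from peak heights as H(N+1)/[H(N) + H(N+1)]. An extra peak one third as tall as N thus represents 25% conversion. An increase restricted to untreated aliquots will be taken as support for ongoing polymerase activity. Suspect products will also be heated in fresh formamide, which should resolve secondary structure but leave an added base intact.

**Calling rules.** Stored and fresh sizes will always be compared, since total conversion leaves no doublet. Shifted samples will be called from their reference trace or reamplified. No microvariant will be reported without confirmation in fresh product.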